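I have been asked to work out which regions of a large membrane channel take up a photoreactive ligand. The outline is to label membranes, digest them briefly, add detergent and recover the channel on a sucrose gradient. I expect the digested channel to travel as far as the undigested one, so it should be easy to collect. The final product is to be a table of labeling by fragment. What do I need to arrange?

Above all, I need to save material from before the spin and throw nothing away afterward. Trypsin-nicked RyR1 from rabbit muscle reaches its usual position even though most of a heavily labeled piece stays higher up. Whether my channel does this needs checking, and the position of its peak won't tell me.

I'll label paired samples, one with excess competitor, and hold back part of each solubilized digest. One gel will take equal percentages of that input, the peak, the other fractions pooled, and the pellet. Any competable band that falls short in the peak sends me to the individual fractions to find it. I'll identify it by N-terminal sequencing, since other proteins may bind my ligand too.

For the table, I'll first try adding each fragment's competable signal across the tube, with detection linear and each lane corrected for the proportion loaded. I'll check the total against undigested channel.

The peak would suffice only if it held essentially all of every target fragment's competable signal, so I'm budgeting gels for the entire gradient.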